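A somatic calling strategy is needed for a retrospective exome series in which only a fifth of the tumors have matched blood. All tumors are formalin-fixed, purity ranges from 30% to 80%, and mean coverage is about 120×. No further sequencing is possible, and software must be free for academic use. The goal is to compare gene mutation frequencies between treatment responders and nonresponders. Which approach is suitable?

Run Mutect2 in tumor-only mode on every tumor, and use the matched pairs to calibrate filtering. Mixing paired and unpaired calls could create false differences between response groups.

- Build a panel of normals from the bloods, supplemented by the public GATK panel if there are fewer than about 40. Exclude each patient's own blood when benchmarking.
- Use the gnomAD germline resource, contamination estimates and LearnReadOrientationModel with FilterMutectCalls, since blood normals cannot capture formalin damage.
- Start with 20× depth, five variant reads, a 5% allele fraction and a maximum population frequency of 0.1%, rescuing known hotspots. Take frequencies from current gnomAD exomes and genomes plus any local population database, since common alleles missing from older releases pass as rare.
- Run PureCN to flag private germline variants, expecting weaker separation toward 80% purity.
- Measure precision and recall against paired calls, then freeze the thresholds before looking at response.

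Compare genes using Firth logistic regression, adjusting for purity, ancestry and batch as numbers allow, or Fisher's exact test for a small series. Control the false discovery rate, and limit testing to prespecified drivers or genes mutated in at least 5–10% of patients to preserve power. Check that coverage and block age are similar between groups.

If benchmarking shows poor precision, restrict the comparison to hotspots and truncating variants in established tumor suppressors. Requiring agreement with VarDict can help when caller artifacts dominate, but will not remove germline variants.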